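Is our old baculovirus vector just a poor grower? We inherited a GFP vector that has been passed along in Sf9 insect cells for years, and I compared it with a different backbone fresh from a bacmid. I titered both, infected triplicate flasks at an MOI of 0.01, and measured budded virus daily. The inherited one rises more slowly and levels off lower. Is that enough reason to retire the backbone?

Not yet. Passaged stocks can accumulate defective interfering particles, which escape titration and may suppress growth even at 0.01. Dilution makes them less likely to share a cell with intact virus.

Run both vectors in triplicate at MOIs of 0.001, 0.01 and 0.1, with 0.001 as your main comparison. If the old vector keeps up there and lags only at higher inputs, the stock is probably responsible, so retest with a plaque-purified preparation. A lag at every dose before the plateau points to the backbone. The threshold varies between stocks, so examine the whole series.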